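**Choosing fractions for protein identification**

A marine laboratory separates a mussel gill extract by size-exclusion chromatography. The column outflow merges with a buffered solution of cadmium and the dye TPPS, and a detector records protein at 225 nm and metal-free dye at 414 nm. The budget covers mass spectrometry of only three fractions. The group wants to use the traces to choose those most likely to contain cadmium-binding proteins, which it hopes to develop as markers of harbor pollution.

Choosing the tallest 414 nm peaks from this run could exclude the best candidates. Proteins can bind released TPPS and shift its absorbance toward that of the cadmium complex at 432 nm. A fraction rich in a true binder may therefore show no peak. Treat flat regions as inconclusive, and repeat the run with SDS in the reagent to suppress this interaction.

1. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the 432 nm band has developed, add SDS to 0.1%.
2. Scan cadmium-free dye from 400 to 450 nm with and without extract, each with and without SDS. Starting at 0.1%, find the lowest SDS concentration that holds the peak at 414 nm at your highest protein load.
3. Check that 0.1 mg/mL lysozyme releases no dye from the complex. Confirm that EDTA produces the 414 nm peak with extract present, since EDTA alone cannot reveal masking.
4. Run the column without detergent and introduce the reagent downstream. Merging dilutes the SDS and may alter the pH, so verify dye recovery and complex stability at the actual flow ratio.
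5. Record both wavelengths, and choose regions where dye release accompanies protein.
6. Collect those regions in a separate run without reagent, and submit them for identification.
7. Test each purified candidate at about 0.05 mg/mL in the SDS reagent, seeking a 414 nm gain and a 432 nm loss against a protein-free blank.
8. Confirm hits and important negatives without dye or detergent, for example by isothermal titration calorimetry.

The recipe has been tried on very few samples, so step 2 is essential. Proteins are not guaranteed to stay folded in SDS, weak or slow binders may be overlooked, and surplus cadmium can fill scarce sites without freeing dye. Peak heights should not be read as a ranking of affinity.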